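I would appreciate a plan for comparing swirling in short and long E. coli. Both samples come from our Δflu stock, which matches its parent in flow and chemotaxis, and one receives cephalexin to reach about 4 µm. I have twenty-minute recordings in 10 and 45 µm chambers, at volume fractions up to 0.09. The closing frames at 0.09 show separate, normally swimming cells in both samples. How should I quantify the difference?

You can go straight to the flow analysis. Cephalexin comparisons become ambiguous when cells carry Antigen 43 and clump after treatment. Your stock lacks the gene for it, and your densest samples are still dispersed when recording ends.

Extract velocity fields by image velocimetry, using consistent settings. Take the Fourier transform ṽ(q) and form E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the area of the field. For each length and chamber, locate the peak q* at high density. Report π/q* as the vortex size, and use the rise in E(q*) above its dilute value as the strength of collective motion.

Plot that strength against the volume fraction measured where you filmed. Equal cell counts would be a poor match, because a cell twice as long occupies about twice the volume. Keep the two chamber heights separate, since height largely sets vortex size and confinement can erase a difference between lengths.

If the long cells swirl less in the deeper chamber, that is physically reasonable, and you can report it as an effect of elongation.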